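Dear student,

A hasty reader, seeing that GTP barely increases the pairing of purified, truncated mitofusin-2, would decide that nucleotide hardly matters. In ordinary buffers, however, this protein keeps nucleotide from the bacteria that made it, and arrives mostly paired. Any stimulus looks feeble when the control has already received it. Now to your plan.

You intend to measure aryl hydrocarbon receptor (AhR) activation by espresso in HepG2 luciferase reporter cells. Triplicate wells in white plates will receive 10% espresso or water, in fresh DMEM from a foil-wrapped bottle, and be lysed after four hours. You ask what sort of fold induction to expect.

Your water wells, like that protein, get something before you add anything. Where it had bacterial nucleotide, they have DMEM, which activates AhR. Expect a small ratio that undersells the espresso.

Even in foil, DMEM can drive this reporter roughly 200–300 times above phosphate-buffered saline (PBS), and 10% fetal bovine serum lowers that background unpredictably. Happily, your source is easier to remove than a bound nucleotide. Aspirate, rinse gently, and give 100 µL of treatment in warm calcium- and magnesium-free PBS for four hours, checking attachment before lysis. Repeat key comparisons in pure adult human serum, and report each fluid separately, since agonists can swap ranks between them.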